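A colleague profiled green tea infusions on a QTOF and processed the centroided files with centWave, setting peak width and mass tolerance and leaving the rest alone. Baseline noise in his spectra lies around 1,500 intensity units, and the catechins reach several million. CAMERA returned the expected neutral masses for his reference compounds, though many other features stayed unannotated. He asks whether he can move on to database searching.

He can go ahead. Unannotated features would point to centWave's default prefilter if real adducts and fragments fell short of three scans at intensity 100. That happens on low intensity scales, such as centroided TripleTOF output, and deprives CAMERA of the second ion it needs. Here even the noise is around 1,500, so any ion distinguishable from it clears the cutoff easily. His correct reference masses agree with that reading. He should keep his settings and search the inferred masses, carrying the remaining features along as tentative [M+H]+ candidates.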